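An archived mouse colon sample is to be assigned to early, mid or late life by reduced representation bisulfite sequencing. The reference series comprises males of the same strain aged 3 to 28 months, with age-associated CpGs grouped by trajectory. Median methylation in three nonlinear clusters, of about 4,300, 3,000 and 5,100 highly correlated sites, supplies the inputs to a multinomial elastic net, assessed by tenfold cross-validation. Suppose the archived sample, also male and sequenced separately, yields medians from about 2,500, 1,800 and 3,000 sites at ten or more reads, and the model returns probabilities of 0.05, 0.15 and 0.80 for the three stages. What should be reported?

The archived sample covers about 58%, 60% and 59% of the three clusters, so the main question is whether medians from these subsets can stand in for those used in training. Incomplete overlap is normal in reduced representation sequencing, and it can badly affect a clock that gives each CpG its own weight. Here each input summarises thousands of sites chosen because they move together with age, making individual sites largely interchangeable.

The likely error is small. If methylation levels within a cluster have a standard deviation of roughly 20 percentage points, drawing 1,800 to 3,000 of its sites would shift the median by roughly 0.3 to 0.4 points. Even allowing for dependence between neighbouring CpGs, the error should be under about one point, whereas clusters useful for staging would be expected to change by several points or more. Read sampling at tenfold depth or better is also greatly damped across so many sites.

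Dropout is not entirely random, because it depends on fragment size and CpG density, and correlated sites can have different baselines. To overturn a lead of 0.80 against 0.15, however, the retained sites would probably need to be biased by a substantial part of the difference between mid and late life, and in the direction that mimics ageing. With most of every cluster retained, and tissue and sex matching the reference, nothing here points to that. Recomputing the reference medians on the shared sites would be an easy confirmation.

The sample should be reported as late life, with a model probability of 0.80, against 0.15 for mid life and 0.05 for early life. The report should give the reference age range defining that stage, the site counts at ten or more reads and the cross-validated accuracy, and present the result as an epigenetic stage assignment without an exact age.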